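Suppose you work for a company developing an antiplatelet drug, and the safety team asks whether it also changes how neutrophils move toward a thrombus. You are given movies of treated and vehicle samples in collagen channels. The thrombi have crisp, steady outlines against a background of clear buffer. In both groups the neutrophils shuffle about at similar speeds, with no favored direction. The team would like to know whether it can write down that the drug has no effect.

Movies like these come from building thrombi with blood and then flushing the blood away before recording. That flush itself slows healthy neutrophils and removes their tendency to crawl upstream, as does switching off the pump. We think a thrombus lays down a chemical trail only while fresh platelets keep joining it. Your vehicle group therefore had no direction left for the drug to remove.

So repeat the experiment with dyes added directly to fresh hirudinated blood. Perfuse at 100 s⁻¹, give the thrombi ten minutes, and film another twenty while that same blood keeps running. Trace the thrombi afresh as they expand. For crawling cells, measure speed, angle to the flow and distance to the nearest thrombus.

First ask whether vehicle cells head upstream and stay nearer thrombi than random tracks of the same number, length and speed. Only then judge the drug, and remember that platelet inhibitors such as aspirin can abolish direction while sparing speed. The evidence on washout is thin, so include a flushed channel to gauge its effect yourself.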